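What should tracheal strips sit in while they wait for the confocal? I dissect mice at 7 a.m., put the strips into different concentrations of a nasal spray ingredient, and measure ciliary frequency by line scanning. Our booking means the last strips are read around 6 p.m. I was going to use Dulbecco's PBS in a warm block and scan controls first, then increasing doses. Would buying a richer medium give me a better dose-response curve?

You can use something simpler. Dissolve 8.77 g NaCl, 0.309 g KCl and 1.80 g anhydrous D-glucose per liter (150, 4.15 and 10 mM). Use it from dissection onward, and keep the strips at 37–37.5 °C without CO₂. Don't refrigerate the queue, since hours of cold can cost about half the beating cells.

Potassium and glucose are what count. Cilia slow over hours in Dulbecco's PBS, whereas this mixture keeps them going for twelve with no added calcium, magnesium or buffer. You would still need calcium or buffer if your question depends on external calcium or fixed pH.

Change your scanning order too. With glucose, frequency creeps up by around a third, so morning controls and evening high doses would produce a false dose response. Rich medium drifts upward as well. Scan an untreated strip from the same mouse alongside each dose.

The recipe is only lightly tested, so rehearse a whole day against L-15 with 10% fetal bovine serum. Check pH, beating-cell counts and bead transport, because scattered survivors can give normal line scans while moving no fluid.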